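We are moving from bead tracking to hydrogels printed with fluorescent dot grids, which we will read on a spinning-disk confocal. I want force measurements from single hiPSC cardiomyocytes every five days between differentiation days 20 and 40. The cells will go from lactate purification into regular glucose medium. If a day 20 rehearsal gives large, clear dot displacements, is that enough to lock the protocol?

That rehearsal checks your optics, but it can mislead you about the medium. Going back to glucose can produce big, forceful cells early that subsequently fade and are lost from measurement sooner than lactate-fed cells. Experience differs across labs, so extend the rehearsal to day 40 with one batch split between glucose and continued glucose-free lactate. Image around 100 identified cells per medium, logging force and the number still usable at every session. Lock in lactate if it maintains both better and the advantage repeats in a new batch. If glucose does at least as well, keep your protocol.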